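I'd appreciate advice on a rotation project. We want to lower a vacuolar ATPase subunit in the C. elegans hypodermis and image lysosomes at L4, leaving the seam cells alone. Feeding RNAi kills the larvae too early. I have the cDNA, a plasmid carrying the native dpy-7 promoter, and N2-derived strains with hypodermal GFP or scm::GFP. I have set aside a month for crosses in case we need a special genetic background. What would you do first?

Hold off on the crosses. Although systemic RNAi makes a transport mutant seem necessary, a hypodermal hairpin can work strongly in normal worms without visibly silencing the seam.

Do replace your promoter with dpy-7syn1. Yours is weakly active in dividing seam cells, so it could make the RNA in the very cells you want spared.

Behind it, assemble an outron, a few hundred base pairs of sense exon, an intron spacer, the same fragment reversed and the p10 3′UTR. Make a GFP version first, and introduce it into both reporter strains with a red co-marker. Image red L4s at exposures chosen for each tissue on their non-red siblings, grading signals as absent, reduced or unchanged. You should see a dim hypodermis and a bright seam. Then swap in your subunit and compare lysosomes between carriers and non-carriers, checking that growth is normal.

Keep that pilot, because labs report mixed results on spread and the qualitative evidence cannot exclude mild seam knockdown. If the seam dims, bring in sid-1. Regained brightness points to transport, and unchanged dimming suggests leakage.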